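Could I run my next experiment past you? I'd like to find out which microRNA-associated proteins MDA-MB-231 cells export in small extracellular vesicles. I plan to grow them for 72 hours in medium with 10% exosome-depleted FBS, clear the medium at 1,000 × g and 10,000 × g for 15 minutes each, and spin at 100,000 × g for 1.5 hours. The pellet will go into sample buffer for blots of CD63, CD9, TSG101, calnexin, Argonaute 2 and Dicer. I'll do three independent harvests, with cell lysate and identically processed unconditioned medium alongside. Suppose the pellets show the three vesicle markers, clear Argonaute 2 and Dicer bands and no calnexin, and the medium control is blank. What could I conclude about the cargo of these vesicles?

Argonaute 2 is what gives me pause, because much of it outside cells sits in non-vesicular complexes, and some of those pellet at 100,000 × g. Dicer could come down that way too. Do your controls help? The blank medium rules out serum, and absent calnexin argues against ER debris, but neither excludes protein particles released by the cells. So you could say both proteins co-pellet with small vesicles, but you couldn't yet call them cargo. I'd float the pellet on an iodixanol gradient and treat the vesicle fractions with proteinase K, with and without Triton. Real internal cargo should float with CD63 and CD9 and resist digestion until you add detergent.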